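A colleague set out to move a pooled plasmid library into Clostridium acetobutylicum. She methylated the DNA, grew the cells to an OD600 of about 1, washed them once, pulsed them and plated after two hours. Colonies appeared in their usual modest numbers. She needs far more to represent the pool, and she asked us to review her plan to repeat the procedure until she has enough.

Harvest at OD600 0.2–0.25, grow about five times more culture to compensate, and wash twice. Her procedure may give only thousands of transformants per microgram, so repeating it adds little. An early-harvest preparation can reach millions, possibly because young cells take up DNA more readily.

1. Grow serial dilutions anaerobically overnight in 2×YTG at 37°C. Add 10 mL of one that is still growing vigorously to 310 mL of medium.
2. At OD600 0.2–0.25, divide among six tubes and spin at 5,000 × g for 10 minutes at 4°C. Do not wait for a bigger pellet.
3. Wash each pellet with 40 mL and then 15 mL of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4), pooling into two tubes before the last spin.
4. Resuspend in 1.6 mL altogether and add DMSO to 10%. Use immediately, or freeze at −80°C and thaw on ice for 20 minutes. Verify the reported eight-week storage life yourself.
5. Mix 590 µL of cells with at least 10 µg of Φ3T I-methylated plasmid in a chilled 4 mm cuvette. After two minutes on ice, pulse at 2.0 kV, 25 µF and infinite resistance.
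6. Add 1 mL of warm 2×YTG, transfer into another 9 mL and recover at 37°C for at least four hours.
7. Pellet at room temperature, resuspend in 0.5 mL and plate tenfold dilutions on selective clostridial growth medium.

The evidence is thin, the contribution of each change is unknown, and other laboratories' results are mixed. She should therefore test each batch with a replicating plasmid, calculating efficiency as colonies ÷ (µg of DNA × fraction of the transformation plated). If it stays near 10³, she should check harvest density and methylation first. Division during the longer recovery can also inflate counts, so some colonies may be siblings.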